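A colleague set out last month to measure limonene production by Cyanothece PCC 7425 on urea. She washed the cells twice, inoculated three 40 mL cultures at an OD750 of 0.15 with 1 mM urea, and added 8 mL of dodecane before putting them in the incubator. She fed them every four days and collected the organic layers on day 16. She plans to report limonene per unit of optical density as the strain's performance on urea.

The washing and feeding are sound, but this run probably understates what the strain can produce. Dodecane went on while the cultures were dilute. That is acceptable on nitrate, but on urea it suppresses growth and costs more limonene than it captures in those first days. Dividing by optical density could then hide the damage.

She should repeat the run with three flasks that receive their 8 mL at 72 hours, three treated as before and three that receive none. A parallel nitrate series should get 2 mM nitrate wherever the others get 1 mM urea. Within each medium, the ratio of overlaid to overlay-free growth will show how much harm the solvent does. Should the delayed cultures still fall behind, she can postpone addition further or begin with more cells.

Her report should give total recovered limonene per liter of culture, counting any earlier samples, and state when the overlay was added. Three days is not an established optimum, so the repeat must show how much waiting helps in her hands.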